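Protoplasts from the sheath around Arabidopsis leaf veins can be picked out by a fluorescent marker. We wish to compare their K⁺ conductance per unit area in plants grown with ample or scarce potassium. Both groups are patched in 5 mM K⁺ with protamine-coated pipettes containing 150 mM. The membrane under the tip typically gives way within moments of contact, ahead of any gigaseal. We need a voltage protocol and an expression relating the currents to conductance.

Keep the command at 0 mV from before contact, throughout settling, and between all pulses. The rest of the design can be derived from this choice.

A patched cell spends nearly all its time at the holding voltage. Since K⁺ current equals G_K(V − E_K), a voltage near E_K looks gentlest. That equation says nothing about survival, however. Without a prior gigaseal, these cells often respond to prolonged negative voltage with an escalating inward current and are lost, though they withstand brief negative pulses. At zero, the current ordinarily shrinks to a plateau within ten minutes. Wait for that plateau. The mechanism is unknown and the experience is one laboratory's, so track survival in both growth conditions.

Next, seal current is approximately V/R_seal, which is small near zero even for a bad seal. You must therefore test input resistance and access with small pulses.

Roughly two-thirds to nine-tenths of the AKT2-like conductance can be open at this hold. Leak subtraction would thus discard signal, and the background must be found by closing channels with positive voltage. Step for one second to levels from +120 to −160 mV, 20 mV apart, allowing 20–30 seconds at 0 mV between sweeps.

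Each step sets how many channels are open. A 30 ms ramp from +70 to −70 mV immediately afterward samples that state, so, provided its current is linear, G = ΔI/ΔV. Normalize G to membrane area. Correct the step voltages for your junction potential, which can put a zero command near −23 mV with gluconate inside and dilute chloride outside.

Two-state channels in parallel with a fixed background G_b then give

G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]),

with plateau G_max, gating charge z, and half-activation voltage V½. Fit cells individually and compare G_max − G_b between groups.

Finally, the ramps cross where gated current is zero. A crossing well positive of E_K, which moves less than Nernst predicts when bath K⁺ is raised, means other ions share the conductance.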